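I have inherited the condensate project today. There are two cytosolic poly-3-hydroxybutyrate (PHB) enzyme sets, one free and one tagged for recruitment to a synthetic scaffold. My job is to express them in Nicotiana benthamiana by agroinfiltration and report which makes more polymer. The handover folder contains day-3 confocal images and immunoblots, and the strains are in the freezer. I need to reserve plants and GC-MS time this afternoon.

Those images tell me when protein is present, but I need to know when there will be enough polymer to quantify. In the cytosol that takes much longer. If I copy the imaging date, I could get two blanks and learn nothing about the scaffold. Worry about PHB hurting the leaves pulls me toward an early cut too, but I can simply score the damage.

So I need two rounds of cultures. I will infiltrate and outline the patches on day 0, go back into those patches with the same mixtures on day 5, and freeze weighed tissue on day 13. I want about ten biological replicates per set, and my pathway-free controls get both rounds. I don't know whether the repeat or the wait matters more, so both stay until I test them.

Before comparing, I will check that the free set rises above the controls and the quantification limit. Its final blot may well be empty even with PHB present. If the tagged set wins, that could reflect enzyme stabilization, so I won't claim faster catalysis.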